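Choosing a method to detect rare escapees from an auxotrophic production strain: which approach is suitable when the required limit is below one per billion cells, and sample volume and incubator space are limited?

Concentrate the cells by centrifugation and plate them on agar lacking the required nutrient. Aim for 10^10 viable cells per culture, roughly 10 mL of dense E. coli, because zero colonies then gives a 95% upper limit of 3 × 10^-10.

Wash twice, spread over five 150 mm plates, and count a dilution on supplemented agar for your denominator. Test three independent cultures, read for at least a week, and restreak any colonies on the same medium to exclude cross-feeding. Spike an extra plate with about 50 prototrophic cells to check that escapees can grow through the crowd.

If the nutrient is a cell-wall precursor, such as D-alanine or DAP, also test with 10% sucrose and 5 mM magnesium sulfate and report the higher frequency, since weak-walled escapees may burst on ordinary agar.

Membrane filtration is better for dilute samples, though dense ones clog it. If even fifteen plates won't fit, use most-probable-number tubes of unsupplemented medium, subculturing to confirm growth, at some cost in precision.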